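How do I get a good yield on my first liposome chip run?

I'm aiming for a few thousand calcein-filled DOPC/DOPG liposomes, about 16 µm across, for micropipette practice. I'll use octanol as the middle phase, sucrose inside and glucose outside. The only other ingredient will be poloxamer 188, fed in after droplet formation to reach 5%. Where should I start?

Count oil-free, calcein-filled liposomes, separately from capped ones, in trial batches at 5% and 0.1% w/v poloxamer, fed in alike. Glycerol-free droplets can burst at 5% while still releasing their oil, though experience varies between labs.

If bursting occurs only at 5%, switch to the full salt-free 0.1% recipe without the later feed. Should separation stall, add lipid, increase DOPG or slow the confined flow to about 1 mm/s. A minute at 2,000 × g saves some capped batches. If 5% yields enough, stay with it.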